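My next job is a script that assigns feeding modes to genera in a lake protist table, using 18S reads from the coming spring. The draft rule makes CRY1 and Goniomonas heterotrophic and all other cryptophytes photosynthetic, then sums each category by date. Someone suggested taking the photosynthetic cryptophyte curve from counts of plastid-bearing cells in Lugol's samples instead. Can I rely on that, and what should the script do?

Your draft rule could report plentiful algae on dates with almost no pigmented cryptophytes. In spring metagenomes from Římov Reservoir, names like Cryptomonas and Teleaulax/Plagioselmis prevail among cryptophyte reads even at such times. Meanwhile, cells that bind a cryptophyte probe but lack visible plastids are abundant, and few are CRY1 before the bloom. They might supply some of those reads.

Counting gives a usable curve that needs no probe or sequence classification. I cannot promise that it will be more accurate than filtered reads, so compare them in your lake.

Keep a dark Lugol's aliquot for every DNA sample, settle it, and count and measure the cryptophytes with plastids. Have the script compare counts with reads minus CRY1 and Goniomonas on six to eight dates bracketing the bloom, using the same taxa and size range for both denominators.

Set the default label to "cryptophyte 18S relative abundance". Allow a photosynthetic read curve, with occasional recounts, once the two series agree. If they disagree, make the script plot counted biovolume.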